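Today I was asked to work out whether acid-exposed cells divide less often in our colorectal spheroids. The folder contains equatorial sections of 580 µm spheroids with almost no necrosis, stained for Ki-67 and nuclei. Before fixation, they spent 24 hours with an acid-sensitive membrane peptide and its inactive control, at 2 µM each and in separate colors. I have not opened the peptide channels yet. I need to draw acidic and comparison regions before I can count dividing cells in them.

I should draw the acidic mask beyond the intensity trough, wherever our probe, pHLIP variant 3, rises without its control. A day of acid-dependent retention outweighs poor penetration, so I expect moderate nonspecific edge staining, a dip about 50-100 µm in, and a far brighter center. Assuming inward fading would make me dismiss that center as an artifact, and accepting every labeled cell would add dividing rim cells to my acidic count. Probe-negative cells will be the comparison. Only one line supports these depths, so I will plot our profiles first.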